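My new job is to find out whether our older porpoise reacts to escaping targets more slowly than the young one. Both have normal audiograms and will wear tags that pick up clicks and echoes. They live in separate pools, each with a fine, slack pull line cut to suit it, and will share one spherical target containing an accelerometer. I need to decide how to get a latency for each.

Hearing loss is the obvious confound, but the audiograms cover that.

What bothers me is that a pull has several beginnings. When a stimulus develops in stages, the earliest measurable one may be imperceptible, and timing from it charges the subject for a delay belonging to the equipment.

Here the line draws tight and the sphere pivots before it goes anywhere. The accelerometer will respond, yet the echo will be almost unchanged, and the porpoise probably none the wiser. That can add about 100 ms, as much as the latency itself. Nor need it be equal in the two pools. If the older animal's line takes longer to tighten, I could report that as ageing.

I'll therefore time each animal from its own echogram, at the bottom of the V where closing range turns to opening range, keeping only sharp turns. Latency will be the first 50 ms bin after that in which the proportion of lengthening click intervals exceeds chance, estimated from 1,000 random trial pairings. From the accelerometer I'll take RMS acceleration, with gravity removed, for the 500 ms following the first transient. Harder pulls tend to bring large responses sooner, so I'll compare the two animals at similar strengths.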